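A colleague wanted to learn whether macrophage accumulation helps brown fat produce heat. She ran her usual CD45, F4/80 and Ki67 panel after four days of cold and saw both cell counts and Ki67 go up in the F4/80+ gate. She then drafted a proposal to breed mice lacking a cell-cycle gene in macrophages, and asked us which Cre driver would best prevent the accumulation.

Choosing a driver is premature, because the knockout may target cells that hardly divide. Cold expands monocyte-derived dendritic cells, which also carry F4/80, and limited transcript evidence places most cycling in dendritic cells. Her two increases could therefore come from different populations. Before breeding, she should exclude eosinophils and monocytes, separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, and compare two-hour EdU labelling between warm and cold mice. The proposal is justified only if labelling rises in the macrophages themselves.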